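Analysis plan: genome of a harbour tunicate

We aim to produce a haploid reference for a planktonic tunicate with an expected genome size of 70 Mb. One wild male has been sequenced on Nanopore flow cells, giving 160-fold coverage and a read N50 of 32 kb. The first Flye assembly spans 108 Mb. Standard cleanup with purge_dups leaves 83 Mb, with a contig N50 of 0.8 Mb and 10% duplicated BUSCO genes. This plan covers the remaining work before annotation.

The excess sequence probably represents second alleles, which also fork the assembly graph. Purging again would leave the resulting breaks, so we will remove the responsible reads and rebuild.

1. We will keep the longest reads to about 120-fold coverage.
2. We will flag redundant allelic contigs (haplotigs) with purge_dups, then align the current reads to the entire unpurged assembly with LAST and last-split.
3. We will drop reads assigned to haplotigs and retain everything else, including unaligned reads.
4. We will run Flye from scratch with a 10 kb minimum overlap.
5. We will repeat steps 2–4 until no haplotigs are flagged, saving each assembly. Cutoffs will be reset from each coverage histogram, since filtering roughly halves local depth.

We will select whichever round best combines high N50 with low BUSCO duplication, even an early one, excluding any with appreciably reduced completeness. We will confirm that unfiltered reads map at mostly full depth, then polish this haplotype mosaic. Because few assemblies support the procedure, gains will be measured against the once-purged draft.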